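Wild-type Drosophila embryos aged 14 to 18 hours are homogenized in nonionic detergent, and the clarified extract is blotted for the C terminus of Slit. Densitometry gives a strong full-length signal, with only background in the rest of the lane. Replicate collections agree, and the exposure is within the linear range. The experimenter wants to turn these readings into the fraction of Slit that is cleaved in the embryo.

Let U be the amount of uncut Slit and C the amount of C-terminal fragment. Each must be extracted, transferred and recognized. Calling their overall efficiencies a and b, the signals are aU and bC, so:

Apparent cleaved fraction = bC / (bC + aU).

This matches the steady-state fraction C / (C + U) in general only when a and b are equal. A blank can mean that either C or b is tiny, and a strong aU cannot distinguish them. Each step follows from that ambiguity.

1. **Seek evidence independent of b.** Probe the N terminus, recording the buffer and clearing conditions. A fragment of roughly 150 kDa indicates cleavage.
2. **Measure bC in the right place.** Laboratories obtain inconsistent results, for undetermined reasons: a clear band near 80 kDa without collagenase, or little until digestion yields one near 40 kDa. Check both in your material. Verify an 80 kDa band with amontillado mutants, where it should almost disappear.
3. **Account for loss into liquid.** Dissociate about 75 embryos in 500 µL M3 medium with about six untwisted strokes of a loose Dounce pestle. Calibrate by blotting the medium, where tubulin suggests damage. Centrifuge at 4,000 × g for five minutes and probe that medium for fragments, concentrating only with a cutoff far below their mass.
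4. **Try to raise b.** If matrix holds the fragment, digestion may free it. Suspend PBS-washed cells in 20 µL PBS with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, beside a mock digest. Centrifuge at 4,000 × g for seven minutes and blot supernatants and lysed pellets. Separately, extract the detergent-insoluble pellet in hot SDS.
5. **Confirm that C itself was not raised.** Check that collagenase does not generate the fragment from soluble uncut Slit.

A digestion-dependent band supports possible retention, but the evidence is qualitative and neither supplies b nor rules out degradation. Until a and b are shown to be comparable, report the bands and extraction conditions without a percentage.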